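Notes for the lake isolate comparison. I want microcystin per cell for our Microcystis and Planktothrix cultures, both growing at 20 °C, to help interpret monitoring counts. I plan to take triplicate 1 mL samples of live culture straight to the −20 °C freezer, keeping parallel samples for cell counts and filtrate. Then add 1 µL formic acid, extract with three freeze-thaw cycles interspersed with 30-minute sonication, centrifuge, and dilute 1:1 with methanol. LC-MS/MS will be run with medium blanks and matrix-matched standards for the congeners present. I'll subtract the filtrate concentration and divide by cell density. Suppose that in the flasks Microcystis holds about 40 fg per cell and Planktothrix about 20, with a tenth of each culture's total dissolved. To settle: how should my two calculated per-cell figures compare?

I'll put rough numbers on this first. At a million cells per mL, Microcystis would hold 40 ng/mL inside cells with about 4.4 dissolved, and Planktothrix 20 with about 2.2 dissolved. Even after twofold dilution, those are workable LC-MS/MS concentrations and far below any solubility limit.

I wonder whether the cells could change their content while freezing. A millilitre freezes at −20 °C in roughly tens of minutes, whereas these cultures take a day or more to double their microcystin. That allows a change of perhaps a percent or two, and less as they cool in the dark. Ice will make cells leak, but I extract the whole tube, so nothing escapes. I only need to prepare the filtrate from fresh, unfrozen culture, gently, so that it represents the original dissolved pool.

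Could the two organisms extract differently? To erase a twofold gap, I would have to miss half the Microcystis toxin while recovering all of it from Planktothrix. Three freeze-thaw cycles with sonication in 0.1% formic acid should open both well, and microcystins tolerate that treatment. Hydrophobic congeners could lose a little to plastic or debris before the methanol goes in, but a selective loss of half is unlikely. The subtraction is forgiving too, since a 20% error in the filtrate shifts my answer by only about 2%.

I expect about 40 fg per cell for Microcystis and 20 for Planktothrix, a ratio near two to one, with Planktothrix filaments converted to cell numbers. The plan can stand as written.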